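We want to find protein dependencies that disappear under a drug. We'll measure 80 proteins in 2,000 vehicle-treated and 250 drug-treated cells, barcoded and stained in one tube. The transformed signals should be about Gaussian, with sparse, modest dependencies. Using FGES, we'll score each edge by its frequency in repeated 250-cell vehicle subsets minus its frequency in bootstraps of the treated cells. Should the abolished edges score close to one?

Staining variation between samples would be most people's first concern, but your shared tube takes care of that. I would look at how much evidence each fit gets to see. When two searches are made equal by weakening the better one, spurious contrasts fade, and so do real ones that needed its sensitivity.

Your score can never exceed the edge's frequency in the vehicle fits, and each of those sees only an eighth of the vehicle cells. So expect many abolished edges to score well below one, mixed in with noise. You could conclude that the drug spares a dependency which it actually removes. For edges unique to the larger dataset, this loss usually outweighs the bias that matching prevents.

Bootstrap the vehicle cells at all 2,000 and the treated cells at 250, both with replacement, and subtract treated frequency from vehicle frequency. Some weak surviving edges will look abolished, so choose a cutoff by maximising F1 on simulated network pairs with your cell counts. Save the 250-cell vehicle subsets, drawn without replacement, for asking which edges the drug creates. There, treated bootstrap frequency minus vehicle subset frequency generally gives an AUROC at least as good as using both at full size, though you should try both schemes if precision matters most.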